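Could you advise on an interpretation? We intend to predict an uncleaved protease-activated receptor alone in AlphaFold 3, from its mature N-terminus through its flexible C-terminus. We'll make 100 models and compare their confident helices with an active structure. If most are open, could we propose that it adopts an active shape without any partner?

Your claim requires that nothing in the system can replace what you withheld. Otherwise the blank reads high for a hidden reason. Bacteria denied acetate, for instance, still make butanediol when yeast extract provides other raw material.

Your receptor's tail could similarly replace the missing G protein, probably inflating the open count and making assisted opening look spontaneous.

AlphaFold 3 can seat that tail in the effector cavity even while scoring it poorly, so the confident helices may be biased too. Remove everything after helix 8 from the input, check that the helix still folds, and make another 100 models. Lost opening points to the tail. Surviving opening may reflect N-terminal docking or training bias, and supports only a hypothesis for experimental testing.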